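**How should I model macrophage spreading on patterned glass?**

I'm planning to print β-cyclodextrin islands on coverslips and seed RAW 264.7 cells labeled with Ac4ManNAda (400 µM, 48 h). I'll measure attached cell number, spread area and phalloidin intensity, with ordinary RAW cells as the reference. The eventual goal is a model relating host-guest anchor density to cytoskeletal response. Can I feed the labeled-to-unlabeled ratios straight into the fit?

Those ratios would give your anchors credit for changes that precede seeding. Your labeling conditions activate RAW 264.7 cells in the absence of cyclodextrin. CD11b goes up, and F-actin, CD86 and migration reach approximately what LPS gives. Your phalloidin readout is directly affected.

**Change the surface while holding the cells constant.** This matters most. Split one labeled suspension among matched glass without cyclodextrin, cyclodextrin patterns, and patterns pre-blocked with excess amantadine. Do this at each density, with identical seeding, timing, washing and imaging. On tagged cells, blocking is substantial but partial. How well it carries over to printed glass needs checking, so verify that it reduces attachment. Include amantadine on the cyclodextrin-free surface too, since it can raise F-actin itself.

**Find out what the treatment does off the pattern.** Treat cells for 48 h with 400 µM amantadine or 2 mM ManNAc, the higher dose compensating for poor sugar uptake. Stain CD11b and CD86 beside labeled and solvent-matched cells. The controls distinguish tag from sugar if amantadine raises CD11b, ManNAc doesn't, and both retain at least 70% of the untreated MTT signal. Expect the label itself to lower MTT by about a third through slower growth.

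**Check the other possible contributors.** Add a 400 µM Ac4ManNAc group. If its markers rise, the acetylated sugar is implicated, and switching tags might not help. Test your Ac4ManNAda for endotoxin.

**Don't rely on a Griess test or an overnight rest.** Nitric oxide isn't induced in the day after labeling, even though the cells are activated, and CD86 remains high for at least 48 h after washout.

Use labeled cells on cyclodextrin-free glass as the model's baseline. Fit the blockable response above it, and describe the result as a conservative estimate of anchoring effects in already activated macrophages.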